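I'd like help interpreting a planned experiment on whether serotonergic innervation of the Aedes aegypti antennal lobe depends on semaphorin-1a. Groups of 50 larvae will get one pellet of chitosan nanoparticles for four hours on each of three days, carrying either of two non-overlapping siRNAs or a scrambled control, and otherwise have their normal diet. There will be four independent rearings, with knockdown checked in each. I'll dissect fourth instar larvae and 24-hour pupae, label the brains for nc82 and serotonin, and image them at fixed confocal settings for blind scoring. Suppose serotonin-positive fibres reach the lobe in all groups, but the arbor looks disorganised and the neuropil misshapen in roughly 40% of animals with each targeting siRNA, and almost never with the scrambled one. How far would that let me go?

Let's start with what else could deform a developing lobe. Chitosan particles, or four hours a day on a pellet, might stress the larvae whatever RNA they carry. But our scrambled animals get the same particles on the same schedule and are almost never abnormal. To explain the result, delivery would have to damage roughly 40% of both targeting groups while sparing that control. A subtle shift shared by all groups remains possible, but it can't create this contrast, and normal feeding for the rest of the day makes serious undernutrition unlikely.

Next we can ask whether the siRNAs hit something else. One sequence easily might, but two non-overlapping sequences would have to produce the same defect through separate accidents. With knockdown confirmed across four rearings, loss of sema1a is much the simpler explanation. Seeing defects in only 40% is unsurprising, since larvae eat different amounts and silencing is partial.

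The more substantial question is where the gene acts. We have a disorganised arbor inside a misshapen neuropil, and feeding does not confine knockdown to one cell type. The serotonergic neuron might need Sema1a itself, or it might be branching within a lobe that sensory and projection neurons have built badly. Either route would give these images, so this limits the mechanism we can claim while leaving the dependence intact.

We can therefore conclude that sema1a is required for normal antennal lobe structure and normal organisation of its serotonergic arbor at the stages showing defects. We can also report that fibres still reach the lobe, though residual protein means we can't call Sema1a dispensable for getting there. Claiming direct guidance of these fibres would take a cell-specific manipulation, and claiming lasting or olfactory consequences would take experiments in adults.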